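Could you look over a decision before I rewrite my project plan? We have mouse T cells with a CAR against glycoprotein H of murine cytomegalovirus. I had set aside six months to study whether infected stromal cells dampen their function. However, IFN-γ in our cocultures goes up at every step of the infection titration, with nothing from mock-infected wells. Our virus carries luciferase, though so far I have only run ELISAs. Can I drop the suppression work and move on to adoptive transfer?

Reading that curve as "no suppression" could discard a real effect. Heavier infection releases more virions carrying glycoprotein H, and these may stimulate your CAR even while infected cells inhibit it or go unrecognised. Such masking is unproven, so test it before deciding.

First, and above all, leave out the stromal cells. Put 50,000 T cells per well with purified virions at zero and 0.5–8 infectious units per cell, and harvest at 24 hours. Run your CAR, an irrelevant CAR and non-transduced cells, with anti-CD3/CD28 to confirm responsiveness. If only yours responds to virus, it recognises particles.

Second, run qPCR on infected-culture supernatants from every dose. Ideally, add virion-only wells at the same genome counts. Comparable IFN-γ means particles could account for your curve. Don't subtract one reading from the other, as the stimuli may not add.

Third, stain unpermeabilised targets on successive days, and coculture when surface antigen is plentiful. Permeabilised staining also counts protein your CAR cannot reach.

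Fourth, use your reporter to measure lysis. After six hours of coculture, divide supernatant luciferase by that from infected wells without T cells. A ratio above the non-transduced control indicates recent lysis. Virus-free cells displaying the antigen will separately show whether its cell-bound form triggers the CAR.

Fifth, if viral load falls, transfer cell-free coculture medium to other infected cells, with and without cytokine-neutralising antibodies. Cytokines alone can reduce virus without killing.

Sixth, address suppression directly. Express an unrelated antigen on the stromal cells and test its matching CAR across your titration. Falling IFN-γ would be a reason to keep the suppression project.

Base the move to mice on surface staining, specific lysis and that last control. Meanwhile, describe your ELISAs as responses to antigen on cells, virions or both.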